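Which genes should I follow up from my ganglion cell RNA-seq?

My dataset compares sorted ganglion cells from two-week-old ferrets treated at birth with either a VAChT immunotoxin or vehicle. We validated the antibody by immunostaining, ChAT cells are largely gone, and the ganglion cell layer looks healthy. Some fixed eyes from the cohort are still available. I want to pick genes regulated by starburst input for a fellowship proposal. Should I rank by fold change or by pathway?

Neither ranking can tell you that a gene responds to starburst input until you know what else the injection removed. Immunostaining validates binding, but it cannot tell you what dies in a growing eye. You could have lost as large a share of horizontal cells as of ChAT cells and still see a healthy ganglion cell layer. This has not been widely tested, and your fixed eyes can settle it for your cohort.

Cut cross-sections through all layers at comparable eccentricities. Calretinin is the essential stain, because it picks up both ferret horizontal cell types where the inner nuclear layer meets the outer plexiform layer. Add ChAT, Brn3a and a DAPI thickness measurement. Count each population on its own per millimeter, use animals as your replicates, and compare 1 − (treated density / vehicle density) among populations. Back up any horizontal cell drop with calbindin, in case calretinin was merely downregulated.

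If the lesion is mixed, or you skip the counts, call your candidates treatment-responsive genes. You can then propose a more selective starburst manipulation to test them.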